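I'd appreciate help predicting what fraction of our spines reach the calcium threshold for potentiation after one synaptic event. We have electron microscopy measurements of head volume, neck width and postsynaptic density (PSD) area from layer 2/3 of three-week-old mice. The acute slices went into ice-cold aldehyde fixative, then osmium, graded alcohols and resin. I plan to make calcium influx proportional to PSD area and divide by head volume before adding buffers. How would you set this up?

Your prediction hinges on the ratio of PSD area to head volume, which your processing may have distorted. Heads can lose close to half their volume while PSDs remain intact. Calcium rises would then be about 1.8 times too large, pushing too many spines over threshold. Expanding everything equally preserves much of that error, because it also raises influx by about half.

1. Prepare a reference. In new, age-matched mice, send some tissue from each through your existing protocol and some through high-pressure freezing and freeze-substitution. Freeze within minutes of dissection, and keep the layer, resin and section plane alike.
2. Collect around 300 randomly chosen head profiles from each preparation. Accept those with a PSD, an adjoining vesicle-filled bouton and no mitochondrion. Record head area and PSD length along its curve.
3. Multiply the fixed head areas by trial values of k, and keep the value giving the lowest χ² against the frozen histogram. Take S = √k, which assumes equal shrinkage in all directions. Assess PSD lengths on their own.
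4. Scale head diameters by S, membrane areas by S² and volumes by S³. While waiting for the calibration, use 1.22, 1.49 and 1.81. Leave PSDs, and therefore influx, as they are unless your comparison shows a change. Do not widen necks by S, since they may actually be thinner in frozen tissue.
5. Overlay the rescaled and frozen histograms. A mismatch anywhere means that one factor is insufficient. See whether individual mice give similar factors, too.
6. Add your buffers and calculate the fraction above threshold for both the original and corrected geometry.

The starting values have a narrow basis, and other groups' findings vary, so let your own calibration override them. Even frozen slices only approximate the living brain, because cutting can make tissue swell.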